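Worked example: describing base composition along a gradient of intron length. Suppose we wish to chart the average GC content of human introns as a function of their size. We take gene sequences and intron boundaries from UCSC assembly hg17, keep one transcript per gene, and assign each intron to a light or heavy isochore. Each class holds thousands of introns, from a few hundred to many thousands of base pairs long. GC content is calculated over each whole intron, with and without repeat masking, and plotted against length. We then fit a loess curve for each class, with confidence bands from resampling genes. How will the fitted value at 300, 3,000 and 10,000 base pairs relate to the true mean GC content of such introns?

The measurement begins with assembled sequence and annotated boundaries. Gaps and misannotations remove or distort some introns, but hg17 covers nearly all euchromatin, so these should barely move the means. Choosing one transcript discards alternative introns while preventing repeated counting, and isochore assignment simply determines which curve receives each intron.

Counting bases comes next. Short introns give more scattered values, which might seem capable of creating a trend. Treating bases as independent gives a rough standard deviation of three percentage points at 300 base pairs and half a point at 10,000. However, this scatter has no preferred direction, and loess estimates a local mean. With hundreds of neighbouring introns, it contributes only tenths of a point. Splice signals make up more of a short intron, but they belong to the whole-intron composition being described.

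Masking leaves repeats behind, especially in long introns. Provided masked bases also leave the denominator, this correctly measures the nonrepetitive portion, while the unmasked calculation retains everything.

Finally, smoothing can flatten a sharp bend, most plausibly near the short end. Fitting against log length with a moderate span should keep this small, and resampling genes accommodates the similarity of introns within a gene.

The fitted values at 300, 3,000 and 10,000 base pairs should therefore closely match the true mean for each isochore class, roughly within a percentage point, with wider bands where introns are sparse. The unmasked curve estimates whole-intron GC content, and the masked curve estimates that of nonrepetitive sequence.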